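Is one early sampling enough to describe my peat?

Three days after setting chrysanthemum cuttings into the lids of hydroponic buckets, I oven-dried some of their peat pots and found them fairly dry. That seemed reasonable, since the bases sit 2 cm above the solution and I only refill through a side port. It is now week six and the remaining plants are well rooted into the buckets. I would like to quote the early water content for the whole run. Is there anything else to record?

Best answer: Sample again, because your early value probably describes peat before the roots had crossed. Wet roots hanging side by side get pulled together, and the narrow spaces between them carry solution upward. A strand of only three can hold a pot at over 70% water by volume, while an unconnected neighbour may fall below 30%.

Note the pot height and gap, then look through the port. Leave the lid down, or you may create the strands you are looking for. Tally which pots have a continuous wet strand, which have only separate roots, and which have none in the liquid.

Oven-dry several of each kind, including those with separate roots, whose moisture you cannot assume. Divide grams lost by pot volume in cubic centimetres and multiply by 100. Give counts and moisture by root connection, keeping the two dates apart.

Those percentages are rough expectations from sparse evidence, and some pots may stay dry. You can test the explanation by teasing a few strands apart and checking whether those pots dry relative to the others.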